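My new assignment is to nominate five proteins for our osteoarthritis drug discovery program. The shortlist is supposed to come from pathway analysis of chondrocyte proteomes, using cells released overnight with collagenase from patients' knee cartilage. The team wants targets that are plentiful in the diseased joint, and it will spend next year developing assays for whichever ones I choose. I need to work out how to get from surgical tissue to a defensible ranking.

I should fix the cartilage before digesting it, and rank targets from those cells. Left alive, chondrocytes react to the isolation: hundreds of proteins differ from their levels in previously fixed cells, most going up, and HMOX1 is some hundredfold higher. Pathway analysis cannot tell where a signal arose. We could spend a year pursuing something our own preparation induced.

My bench request will specify 1.5 g of fragments, 2 hours of 0.1% paraformaldehyde at 4°C, and a PBS wash. Digestion will follow at 37°C in high-glucose DMEM with 10% fetal bovine serum, using 0.1% pronase for 1 hour and then 0.1% type I collagenase with overnight agitation. Washed cells lysed in 5% SDS buffer should give me about 7,000 proteins, which is ample for choosing candidates.

I won't treat their copy numbers as the amounts in a patient. Some proteins could wash out of fixed cells, though that is only a hypothesis. I will bank undigested cartilage from each donor and nominate only candidates that I can confirm there.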